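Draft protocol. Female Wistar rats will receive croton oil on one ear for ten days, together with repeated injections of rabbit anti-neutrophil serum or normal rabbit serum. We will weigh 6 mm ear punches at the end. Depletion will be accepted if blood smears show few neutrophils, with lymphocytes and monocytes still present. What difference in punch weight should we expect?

Comments. Any prediction assumes that the groups differ by a single subtraction. Yet when one population is removed, another may grow, and the outcome then reflects both changes. "Still present" cannot distinguish normal numbers from a surplus.

If neutrophils drive the swelling, punches should be lighter. Additional monocytes, however, could shrink that difference or produce one of their own, so you could misjudge neutrophils in either direction.

In mice, murinized anti-Ly6G can clear neutrophils completely while increasing monocytes in blood and inflamed skin. Nobody knows why, so whether your antiserum does likewise has to be measured.

1. Replace smears with counts per microliter at baseline, a day after each injection and just before the next. Percentages of other cells climb automatically when neutrophils vanish.
2. Count neutrophils and monocytes per fixed area of ear at the endpoint.
3. Compare with inflamed controls, looking for increases as carefully as decreases.
4. If monocytes rise, withhold interpretation until you have repeated with a regimen shown to reduce neutrophils and leave monocytes level. The mouse fallback, rat 1A8, targets mouse Ly6G, so you would need an alternative suited to rats.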